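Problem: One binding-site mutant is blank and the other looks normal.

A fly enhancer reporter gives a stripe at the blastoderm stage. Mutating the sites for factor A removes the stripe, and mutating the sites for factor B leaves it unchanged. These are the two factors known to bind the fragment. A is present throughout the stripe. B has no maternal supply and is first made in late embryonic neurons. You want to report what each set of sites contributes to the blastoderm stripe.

Read the single mutants in the usual way. The A sites behave as activating sites, and the B sites are dispensable at this stage.

This pattern can mislead when both factors occupy the same cells. A may then be preventing B from repressing, so that B's sites seem idle until A's are gone, and only a double mutant distinguishes that from activation. Here, B does not appear until hours after the stripe forms. There is no B in the blastoderm for A to block, so you do not need that double mutant.

1. Confirm the constructs by sequencing, and check that the lines share an insertion site. A faulty transgene can also give a blank embryo.

2. Compare the altered bases with predicted and footprinted sites. Redesign any mutation that damages an overlapping site or creates a new one.

3. Stain the wild type and both mutants in one batch, together with a reference transcript. Use embryos of matching age, and confirm that the reference is visible in those without a stripe.

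4. Subtract background and divide each stripe peak by the reference signal. Avoid scaling an embryo to its own maximum, which conceals changes in overall level.

5. Calculate each mutant's mean minus the wild-type mean, and give a confidence interval. Do not build a role on a slight dip, since small decreases can depend on the fragment used.

6. Report that the A sites are required for the stripe, consistent with activation by A, and that the B sites make no detectable contribution in the blastoderm.

As with any site mutation, the result does not show how the A sites work or prove which protein occupies them. It also says nothing about what B does later in neurons, which would have to be scored at that stage.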